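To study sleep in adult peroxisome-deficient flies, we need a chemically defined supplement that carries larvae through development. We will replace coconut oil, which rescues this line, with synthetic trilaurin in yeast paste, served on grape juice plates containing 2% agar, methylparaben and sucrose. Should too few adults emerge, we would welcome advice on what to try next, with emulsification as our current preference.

This fallback varies the treatment while treating its surroundings as neutral. Yet a constant in the background can press on the same weakness that the treatment should relieve. Add a preparation with a small toxicity of its own, and harm may equal help, which looks exactly like failed delivery.

Here the larvae have compromised mitochondria and will be crawling on methylparaben (nipagin), an antifungal capable of damaging mitochondria further. Whether the two stresses really combine in this way is untested, and the evidence is confined to survival in one mutant. But the authors risk underrating trilaurin and spending months on emulsions for a fat that was being absorbed all along.

Methylparaben can abolish rescue by the synthetic fat on plates where coconut oil still succeeds, so omitting it should be the first contingency. I request agar with and without it, each carrying unsupplemented, trilaurin and coconut oil pastes, for both mutant and healthy larvae. Use at least five fresh plates of 25 first instars per condition, leave dose and delivery alone, and note contamination. Judge trilaurin against unsupplemented paste on the matching agar. Turn to uptake, purity and dose only if it also fails without the preservative.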